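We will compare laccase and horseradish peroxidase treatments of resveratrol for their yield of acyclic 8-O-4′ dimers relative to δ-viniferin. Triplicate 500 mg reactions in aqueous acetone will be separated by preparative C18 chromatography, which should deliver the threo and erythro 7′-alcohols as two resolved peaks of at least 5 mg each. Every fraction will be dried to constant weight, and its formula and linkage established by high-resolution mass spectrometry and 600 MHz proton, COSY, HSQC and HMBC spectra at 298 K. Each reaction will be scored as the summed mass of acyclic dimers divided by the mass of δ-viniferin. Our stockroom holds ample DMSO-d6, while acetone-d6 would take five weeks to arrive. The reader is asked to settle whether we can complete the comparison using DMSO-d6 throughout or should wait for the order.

The strongest reason to wait would be stereochemical assignment. Threo and erythro 8-O-4′ isomers are commonly distinguished by the coupling between H-7′ and H-8′, which depends on conformation. DMSO competes for the intramolecular hydrogen bond that helps set that conformation, so the couplings may converge and cannot safely be compared with values measured in another solvent. The score, however, adds the two isomers together. Swapping their labels, or leaving them unassigned, changes neither numerator nor denominator.

The distinction that must hold is between acyclic dimers and δ-viniferin. The alcohols contain the elements of one additional water molecule, giving C28H24O7 against C28H22O6, which mass spectrometry resolves regardless of the NMR solvent. COSY, HSQC and HMBC then establish the ether linkage or the dihydrobenzofuran ring from connectivity, without relying on reference shifts in acetone. The residual solvent and water signals in DMSO-d6, typically near 2.5 and 3.3 ppm, lie clear of the diagnostic methines. Its viscosity broadens lines somewhat, but hardly enough to matter for molecules this small at 5 mg and 600 MHz. Slow hydroxyl exchange may add a splitting, but that helps, since coupling between the hydroxyl proton and H-7′ directly identifies the open-chain alcohol.

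Low volatility could matter more, because retained DMSO would inflate a small fraction proportionally more than a large one and could distort the ratio differently for the two enzymes. That would require weighing material recovered from the NMR tube. Here the fractions come from C18 chromatography and are dried to constant weight, so their masses can be recorded before any DMSO touches them, and nothing in the comparison requires recovering them afterward. Any later change in the tube likewise cannot alter a mass already taken.

None of these concerns reaches the quantity being compared. With high confidence, the work can be completed in DMSO-d6 throughout, and it should start now without waiting for acetone-d6.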